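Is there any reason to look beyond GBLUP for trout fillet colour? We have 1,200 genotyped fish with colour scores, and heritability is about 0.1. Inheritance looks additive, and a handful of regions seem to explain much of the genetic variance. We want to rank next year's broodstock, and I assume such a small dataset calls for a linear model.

**Best answer:** Yes, try a tuned random forest. Those few regions matter more than the additivity. When roughly 50 QTL control a trait, several usually carry much of the variance, and trees can split on markers beside them. GBLUP treats all markers alike beforehand. Your sample size and low heritability actually favour the forest in that situation.

Its edge may be gone by 100 QTL, though, because it loses accuracy as the signal spreads and GBLUP stays nearly level. For a polygenic trait, keep GBLUP.

The evidence comes from a single livestock simulation design, so check it in trout. Simulate 50, 100 and 5,000 QTL using your genotypes, sample size and heritability. Reserve one replicate for tuning, then have both models predict a later generation in about 20 shared replicates. Correlate predictions with true values and average the forest-minus-GBLUP differences, with standard errors.

Include a scenario with major genes over a polygenic background, since a benefit there is plausible but untested. Bayesian variable selection also deserves a place in the comparison.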